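Dear student,

At 334 nm, a solution of S-nitrosoglutathione loses absorbance as the compound breaks down. With a thiol and enough selenite, it can be gone in minutes, yet the trace climbs again and levels off, because later products absorb there too. A late reading reports starting material that no longer exists.

Naming a wavelength after a compound gives it no exclusive rights there, which brings me to your project.

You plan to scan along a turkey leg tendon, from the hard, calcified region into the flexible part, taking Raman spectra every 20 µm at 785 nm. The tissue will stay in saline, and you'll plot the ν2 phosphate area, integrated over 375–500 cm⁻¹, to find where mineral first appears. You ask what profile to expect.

You too will follow a signal towards zero while other material stays in view, and whatever that material contributes will set a floor. Distance replaces time, and collagen replaces the reaction products. I suspect that your curve will fall and then flatten above zero, tempting you to report early mineral ahead of the true front. The chemists can use their early readings, but your collagen is present throughout, so you must separate the signals within each spectrum.

In bone, the matrix has a shoulder at about 380–410 cm⁻¹, which adds false mineral if integrated and removes real mineral if used to anchor a baseline. Tendon needs its own check, so demineralise a piece with EDTA and measure it at your settings. If the shoulder is there, fit 375–500 cm⁻¹ with one organic Gaussian near 392 and four phosphate Gaussians starting near 420, 430, 450 and 460. Then plot the sum of the phosphate areas alone.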